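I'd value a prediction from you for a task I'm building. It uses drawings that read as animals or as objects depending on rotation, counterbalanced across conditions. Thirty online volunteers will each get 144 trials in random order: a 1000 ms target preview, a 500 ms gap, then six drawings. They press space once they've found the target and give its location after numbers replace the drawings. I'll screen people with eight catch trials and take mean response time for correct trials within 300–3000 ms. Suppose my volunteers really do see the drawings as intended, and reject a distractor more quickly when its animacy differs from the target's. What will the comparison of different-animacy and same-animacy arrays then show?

You should see shorter mean response times on different-animacy arrays than on same-animacy arrays, with accuracy high in both.

With six drawings, someone inspecting them one at a time would reject about two or three distractors before reaching the target. Any saving on each rejection accumulates before the space bar is pressed. Purely as an illustration, saving 10–20 ms per distractor would give a difference of roughly 25–50 ms. You have up to 72 trials per condition from each of thirty people, assuming an even split, which gives you a reasonable chance of detecting a difference of that order, though a very small saving could be missed.

I did wonder whether people might simply press sooner on mixed arrays, giving up accuracy for speed. They would have to adopt a looser criterion specifically on those trials, and the random order means they can't prepare one in advance. Pressing early also gains them little, because the drawings vanish and they still have to name the location. A blind guess is wrong five times in six, and those errors never enter your means. So I can't see that producing or hiding the effect here.

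The preview and gap are identical across conditions, and your 300–3000 ms window should retain nearly all real searches. Take each person's same-animacy mean minus their different-animacy mean, and I expect the average of those differences to be positive.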